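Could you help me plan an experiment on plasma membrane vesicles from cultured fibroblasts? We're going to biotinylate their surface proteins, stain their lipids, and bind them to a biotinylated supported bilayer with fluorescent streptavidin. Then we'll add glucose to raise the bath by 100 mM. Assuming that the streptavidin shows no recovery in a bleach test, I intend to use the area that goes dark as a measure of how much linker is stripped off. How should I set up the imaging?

Set it up to measure total streptavidin as well as dark area. In synthetic vesicles held by biotin-neutravidin, osmotic blisters clear dark holes by moving linkers sideways, even when a bleach test shows no mobility. Dark area can therefore grow with nothing stripped off. That finding doesn't settle what protein-anchored linkers in your vesicles will do, but it is good reason to check.

Acquire lipid and streptavidin images from before the glucose addition through the first blisters, avoiding saturated pixels. Run the same acquisition on a dish that gets no shock. Locate blisters from the lipid stain and see whether they contain streptavidin.

Then remove background, sum streptavidin intensity over all the membrane still adhered, and divide by the proportion of signal that the unshocked dish retains at that time.

If the blisters are dark while this total stays level, describe the linker as displaced. If they remain fluorescent or the total sinks, look into broken bonds or anchors pulling out. Use the fall in the corrected total as your measure of linker lost from the contact.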